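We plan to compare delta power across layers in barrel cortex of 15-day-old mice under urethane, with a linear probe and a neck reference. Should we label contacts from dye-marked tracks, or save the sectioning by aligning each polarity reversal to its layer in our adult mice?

People usually worry about the reference distorting polarity, but yours is safely distant. I'm more concerned that the shortcut was calibrated in one population and would be used in another. Such rules carry their original population's properties along. CT software that corrects iodine readings for body size overcorrects calcium, whose signal changes less with size.

Your adults supply the correction, so to speak, and I suspect that it would give deep contacts in pups superficial labels. In rat hindlimb cortex under urethane, delta reverses near 400 µm in adults but gradually at 750–900 µm at days 14–16. The layers are already adult-sized, but middle-layer currents are immature, so neither copying nor scaling works.

Mice need their own measurement, so use the tracks. Correct section depths for shrinkage, then locate the 0.5–3 Hz power trough, with opposite signs on either side, in several pups. That should show whether their reversal marks a consistent layer.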